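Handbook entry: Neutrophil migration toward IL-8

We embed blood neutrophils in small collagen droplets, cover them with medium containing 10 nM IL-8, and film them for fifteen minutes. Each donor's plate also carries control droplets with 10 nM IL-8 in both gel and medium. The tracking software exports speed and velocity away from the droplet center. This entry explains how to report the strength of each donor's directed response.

Simply subtracting the control's outward velocity can understate chemotaxis, because collagen may adsorb IL-8 and leave a weak outward gradient despite equal additions.

1. Add IL-8-free droplets and confirm near-zero outward velocity. Subtract their velocity from the test velocity, since they contain no IL-8 gradient.
2. Add droplets with IL-8 in the gel only. Inward movement shows that direction follows the attractant.
3. Use the equal-addition control for chemokinesis, taking its speed minus IL-8-free speed.
4. Report that control's drift separately, because evidence for drift is limited and adsorption is untested.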